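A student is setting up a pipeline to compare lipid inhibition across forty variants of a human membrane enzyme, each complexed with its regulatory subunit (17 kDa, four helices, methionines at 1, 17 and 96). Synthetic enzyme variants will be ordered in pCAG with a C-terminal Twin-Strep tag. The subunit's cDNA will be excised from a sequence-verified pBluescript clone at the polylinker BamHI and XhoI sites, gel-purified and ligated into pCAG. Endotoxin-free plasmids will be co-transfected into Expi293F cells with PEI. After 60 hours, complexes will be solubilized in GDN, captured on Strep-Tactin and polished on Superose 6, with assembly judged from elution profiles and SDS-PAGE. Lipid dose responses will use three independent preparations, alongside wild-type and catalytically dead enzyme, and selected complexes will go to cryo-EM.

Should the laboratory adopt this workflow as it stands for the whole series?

All forty comparisons rely on the same regulatory subunit, so I want to know what that construct will actually produce. Other parts worry me less. Capturing the enzyme through its tag makes the accompanying subunit good evidence of association, GDN is a mild detergent, and the dead enzyme reveals background activity from host protein. Variants may assemble differently, but gel filtration and SDS-PAGE should expose large losses.

The enzyme genes are being synthesized, whereas the subunit is being transferred with whatever sequence lies between the polylinker sites. Verifying that sequence does not establish that its first AUG has a good Kozak context, and nothing in the ligation supplies one. If the context is weak, some ribosomes will scan past it and could start at methionine 17. A start at methionine 96 concerns me less, since that small fragment would probably fail to assemble.

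Losing sixteen residues is harder to notice. It would remove roughly 2 kDa and could leave all four helices intact, allowing normal assembly. Superose 6 would not resolve the difference, and a routine gel might show only a broad band or faint doublet. Yet an N-terminal tail can be essential for regulation. This subunit resembles an ORMDL protein, whose N-terminus helps mediate ceramide inhibition of serine palmitoyltransferase, although I cannot establish that identity here. A mixture could therefore look properly assembled while giving blunted inhibition. Wild-type controls and independent preparations would share the defect, and cryo-EM might make a missing tail look merely disordered.

I would not commit the whole series yet. I cannot tell whether truncation will occur without seeing the upstream sequence, but I am fairly sure the risk justifies two inexpensive precautions. First, clone the subunit's coding sequence with GCCACC directly before its first ATG and no upstream start codons. Second, confirm by intact mass spectrometry that a pilot wild-type complex contains the full-length subunit before preparing the forty variants.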